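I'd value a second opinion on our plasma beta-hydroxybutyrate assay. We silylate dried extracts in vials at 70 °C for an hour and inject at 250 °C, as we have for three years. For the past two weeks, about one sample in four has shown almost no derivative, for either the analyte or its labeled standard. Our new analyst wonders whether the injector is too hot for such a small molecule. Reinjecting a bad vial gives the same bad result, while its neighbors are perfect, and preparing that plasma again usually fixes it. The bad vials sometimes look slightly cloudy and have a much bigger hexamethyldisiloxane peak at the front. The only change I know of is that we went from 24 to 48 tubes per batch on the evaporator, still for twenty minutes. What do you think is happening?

My best bet is residual water from incomplete drying. Twice the tubes can mean less gas per needle and a cooler block. Water consumes the reagent and hydrolyzes both derivatives, producing your hexamethyldisiloxane. The injector is fine, since the failure follows the vial.

Go back to 24 tubes, or dry for 35 to 40 minutes with gentle heat, checking recovery because the free acid is somewhat volatile. For stubborn residues, add 100 µL of acetonitrile and dry again.

To confirm, run pooled plasma in both batch sizes and record positions. Failures in fixed positions suggest blocked needles or uneven flow. If scattered failures survive longer drying, look for aqueous carryover during transfer, then loose caps.

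Meanwhile, repeat any sample with a collapsed internal standard, however plausible its ratio.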